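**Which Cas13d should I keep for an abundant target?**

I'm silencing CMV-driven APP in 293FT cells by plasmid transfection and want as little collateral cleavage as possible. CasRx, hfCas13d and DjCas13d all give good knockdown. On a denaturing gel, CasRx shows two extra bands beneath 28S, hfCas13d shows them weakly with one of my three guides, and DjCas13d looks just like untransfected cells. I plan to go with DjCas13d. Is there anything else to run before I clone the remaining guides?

**Best answer**

Yes, run a bystander reporter assay, and keep hfCas13d in it. Your gel may have the last two enzymes in reverse order.

Those bands may reflect a taste for rRNA that CasRx passed on to its derivative, hfCas13d. DjCas13d is a different ortholog and can dysregulate hundreds of genes without producing them. Meanwhile, hfCas13d can produce them and still do less harm overall. Even a rule of "discard anything with bands" could throw away your best enzyme.

Here is what to do instead.

1. Clone all three into the same backbone with untargeted mCherry, either after a 2A peptide or in its own cassette.
2. Transfect three or four wells per enzyme with an APP guide, and as many with a non-targeting guide. Keep the spacers identical across enzymes, but use the appropriate direct repeat for each.
3. After 48 hours, measure APP knockdown and photograph mCherry at one exposure setting.
4. Subtract background, then divide each enzyme's targeting signal by its own non-targeting signal. A retention of 0.5 means that half the reporter signal was lost.
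5. Among enzymes with comparable knockdown, keep the one closest to 1. Use the enzyme-by-guide interaction from a two-way ANOVA to judge the difference.
6. Blot a common tag in the non-targeting wells. A dirtier enzyme with a weaker band cannot blame overexpression. Otherwise, lower its dose with filler DNA and try again.

Don't substitute RIN, which can stay normal despite fragments, or Cas13 self-depletion, which can look alike for enzymes with very different effects.

For a tie or a high-stakes decision, sequence triplicates against each enzyme's own control. Count changes in both directions at adjusted p below 0.1 and at least 1.4-fold. That total includes indirect effects.

I would bet on hfCas13d, although the evidence covers few targets and cell lines. Weak targets may not separate the enzymes, and the order is untested with viral delivery.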